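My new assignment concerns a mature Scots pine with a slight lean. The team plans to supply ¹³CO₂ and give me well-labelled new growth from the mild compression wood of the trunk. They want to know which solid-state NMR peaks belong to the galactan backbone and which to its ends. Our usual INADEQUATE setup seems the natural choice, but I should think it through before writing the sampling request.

In radiata pine plantlets with severe compression wood, INADEQUATE picks out only about a third of each galactose's carbons. The galactan there is probably partly rigid and disordered, although cellulose overlap could explain much of the trouble. My tree differs in species, age and severity, so I should treat that as a reason to check.

I'll begin with 1D spectra of compression and opposite wood from this trunk, using cross polarisation (CP) and direct polarisation (DP) with a 2 s delay. These won't identify galactan, but narrow DP lines near 78.5 and 74.5 ppm that appear only in compression wood would send me to DP INADEQUATE.

Without them, my best prospect is CP proton-driven spin diffusion at 30 ms mixing, run identically on both. For slices at 78.5 ppm (backbone) and 69.5 ppm (ends), I'll compute compression − k × opposite. I'll start k where the 89 ppm cellulose signals match, and require a full galactose pattern that holds as k changes. That would give assignments, but no quantities.

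The request will ask for undried wood from both sides of the trunk.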